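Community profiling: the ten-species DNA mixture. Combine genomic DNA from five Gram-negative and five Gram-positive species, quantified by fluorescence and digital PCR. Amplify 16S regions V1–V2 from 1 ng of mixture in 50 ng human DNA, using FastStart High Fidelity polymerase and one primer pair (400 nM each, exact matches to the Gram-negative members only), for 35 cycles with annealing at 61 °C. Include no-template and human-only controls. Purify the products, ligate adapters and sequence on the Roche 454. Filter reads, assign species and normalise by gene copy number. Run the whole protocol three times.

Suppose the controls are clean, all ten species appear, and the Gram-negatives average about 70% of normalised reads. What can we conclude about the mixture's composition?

Reading 70% of reads as 70% of genomes assumes that every species amplifies about equally well, so that PCR efficiency cancels when proportions are taken. Here the two groups differ in primer match as well as in abundance. Only the Gram-negatives match exactly, and annealing at 61 °C is likely to penalise the others, particularly where mismatches lie near a primer's 3′ end.

The penalty acts mainly in the early cycles, because later copies carry the primer sequence, but the resulting deficit persists. It need not be large. A roughly 2.3-fold difference in recovery would turn a 50:50 mixture into 70:30, and mismatches can readily cause that much or more.

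Nothing in the sequencing workflow removes this error. Copy number normalisation corrects for genes per genome, while clean controls address contamination and human background. Finding all ten species shows only that each amplified to some extent. Three runs could agree closely because all share the same primers.

The result supports the presence of all ten species, but it does not establish that Gram-negatives make up 70% of the mixture, or even a majority. Their share is probably overestimated. Composition should be taken from the digital PCR values and the volumes pooled, or from species-specific digital PCR on the final mixture. Comparing the reads with those values will measure the bias, and repeating with a primer blend matching all ten species will show how much of it comes from mismatches.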